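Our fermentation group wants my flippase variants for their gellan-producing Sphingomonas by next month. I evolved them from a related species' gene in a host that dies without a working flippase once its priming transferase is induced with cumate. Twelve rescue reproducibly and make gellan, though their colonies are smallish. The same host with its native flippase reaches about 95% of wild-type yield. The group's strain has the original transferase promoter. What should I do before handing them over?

Find out which ones survive with that original promoter, because more than half might not. The 95% belongs to the native flippase and does not mean your variants need only 5% more capacity. Their small colonies already hint at marginal activity.

Give the group's strain an inducible extra native flippase gene. With it switched on, replace the resident coding sequence with each of the twelve. Spot dilutions with and without inducer, looking for similar counts and healthy colonies. Remove the extra gene from those that pass, confirm gellan production, and hand over only those.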